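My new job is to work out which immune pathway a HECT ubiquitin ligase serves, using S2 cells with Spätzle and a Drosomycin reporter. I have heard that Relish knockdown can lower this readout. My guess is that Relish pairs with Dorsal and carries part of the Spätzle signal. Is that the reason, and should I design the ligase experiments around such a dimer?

I cannot assume so. The drop is real in one or more S2 stocks, and upstream Imd signalling is not its source, because Imd knockdown spares the response. Whether Relish relays Spätzle's signal remains open. It might just sustain basal reporter activity or the expression of Toll components.

Not every lab sees the drop, so I will compare a verified Relish dsRNA with GFP dsRNA here. My design needs no dimer. I will judge the ligase against MyD88 knockdown as the blocking control and Imd knockdown as the negative one.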